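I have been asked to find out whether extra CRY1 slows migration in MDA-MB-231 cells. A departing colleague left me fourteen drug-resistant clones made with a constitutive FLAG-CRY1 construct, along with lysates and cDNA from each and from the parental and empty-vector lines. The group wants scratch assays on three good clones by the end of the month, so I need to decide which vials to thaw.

The migration result depends on how I define a good clone. Shortlisting those with more CRY1 than parental cells could lose working lines. CRY1 represses its own gene and the PER genes whose products protect it, so total protein can fall below parental despite abundant mRNA and stronger repression. I will set no abundance threshold, even for a first pass.

I'll confirm full-length protein with anti-FLAG, keeping faint positives, then quantify the tagged band, endogenous band and their sum with anti-CRY1. A weakened endogenous band would be encouraging. Every FLAG-positive clone gets DBP qPCR, calculated as 2^(−ΔΔCt) with a nonglycolytic reference and controls grown in the same format. I'll also look for lower PER1 and PER2 and higher BMAL1.

My three clones will be those that best fit this pattern and repeatedly repress DBP beyond control variation. Migration speed must play no part in choosing them.

Evidence for the protein decrease is thin, so I won't require low protein either. Where I see it, I'll check total CRY1 mRNA for silencing and whether FLAG obscures the antibody's epitope.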